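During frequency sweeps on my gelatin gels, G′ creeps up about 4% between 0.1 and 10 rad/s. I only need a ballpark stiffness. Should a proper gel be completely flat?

No, a proper gel needn't be completely flat, and 4% over two decades is very little. Gelatin is held together by physical junctions that relax slowly, so G′ normally rises slightly with frequency. If G″ is also around a tenth of G′ or less, you have a well-developed gel.

For a ballpark stiffness, quote G′ at 1 rad/s to two significant figures. If you want Young's modulus, multiply by three, since the gel is nearly incompressible. This assumes you measured in the linear range, and 1% strain is comfortably within it for typical gelatin gels.

Temperature and age will affect your number much more than frequency does. Gelatin keeps stiffening for hours to days, so some of that rise may simply be maturation during the sweep. Give the concentration, temperature and setting time alongside the value, and keep the last two the same when comparing samples. There is no need to rerun these sweeps.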